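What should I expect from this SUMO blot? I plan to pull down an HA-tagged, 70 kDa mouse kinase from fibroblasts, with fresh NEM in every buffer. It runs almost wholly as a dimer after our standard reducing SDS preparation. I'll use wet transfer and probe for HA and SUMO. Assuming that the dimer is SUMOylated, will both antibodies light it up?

Most people would warn you about losing SUMO during lysis, but your fresh NEM addresses that.

The harder issue is that your protein arrives at detection still assembled. Antibodies need an exposed surface, so folding or a close neighbour can silence a target that is present. In flow cytometry, one antibody almost loses sight of the protease ADAM10 on dying cells despite its rising activity, probably because its binding site gets pressed against the membrane. Your dimer could cover SUMO in its own way, tempting you to call it unmodified.

Expect HA, then, but possibly little or no SUMO. SDS-resistant kinase dimers can mask some epitopes and display others, though nobody knows how often. To find out, split your beads and compare the standard preparation with prolonged incubations in reducing 2× SDS loading buffer, initially up to an hour at 95°C. Confirm that monomer accumulates as dimer disappears. If SUMO was masked, it should emerge on an HA-positive band around 85–90 kDa for a single attachment.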